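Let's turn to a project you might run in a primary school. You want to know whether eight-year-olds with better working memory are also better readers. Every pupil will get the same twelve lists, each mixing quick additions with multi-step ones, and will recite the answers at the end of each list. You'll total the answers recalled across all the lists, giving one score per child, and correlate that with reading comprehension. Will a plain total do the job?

Start by asking what is being compared, and here it is children. You may remember that pupils this age recall answers to long sums worse than answers to short ones. That causes trouble when you estimate forgetting from individual answers and one delay condition holds more of the long-sum answers. But our pupils all face identical lists, and each contributes a single total. We aren't sorting answers by delay, and unadjusted whole-list scores remain useful for individual differences. So add up the recalled answers and run your correlation.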